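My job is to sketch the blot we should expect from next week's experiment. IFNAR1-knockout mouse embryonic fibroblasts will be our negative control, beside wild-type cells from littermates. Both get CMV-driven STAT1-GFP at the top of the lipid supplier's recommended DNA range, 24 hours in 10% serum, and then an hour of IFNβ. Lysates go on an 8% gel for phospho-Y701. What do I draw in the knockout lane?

Everyone's first thought is that plasmid DNA induces type I interferon, but cells without IFNAR1 can't respond to it, so it won't fill this lane. That tempts me to leave the lane empty. Yet we're also greatly raising the amount of the target protein, and removing a receptor only removes activation that passes through it. An overproduced target may get activated some other way.

For STAT1 in these cells, that's a real possibility: overexpression by itself can yield phospho-Y701. We could see clear bands in both genotypes and wrongly decide that the knockout still signals. Then again, STAT1-GFP can be silent without signaling in human U3A and Huh-7 replicon cells. With no explanation for the disagreement, I can't predict ours.

I'll draw a dashed band labeled "possible, receptor-independent", and ask for a pilot. It needs untreated partners for both genotypes, plus GFP-only and untransfected wells. I'll read the fusion separately from native STAT1, and correct each phospho signal for its total. What I can reasonably predict is that IFNβ will leave the knockout's ratio about unchanged. For a control that is actually blank, I'll look to endogenous STAT1 in untransfected knockouts.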